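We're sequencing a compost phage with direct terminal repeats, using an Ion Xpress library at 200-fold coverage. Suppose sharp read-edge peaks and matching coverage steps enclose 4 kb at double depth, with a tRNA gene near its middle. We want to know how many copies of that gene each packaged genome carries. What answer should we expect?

You have two indicators drawn from the same material, and whatever that material lacks, both will overlook. Two different stains can miss yeast in a blood culture, possibly because the sampled drops contain no yeast cells.

With Ion Torrent libraries, the peak and step can both fall roughly 75 bp short of a real terminus, though nobody knows why. The predicted repeat is therefore a likely minimum, and exact ends require run-off Sanger sequencing.

To change your count, however, the error would have to put the gene outside the repeat. Moving either boundary outward only enlarges the repeat, and your gene is already about 2 kb inside. Expect two copies, one in each repeat, and report that from the shotgun data.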